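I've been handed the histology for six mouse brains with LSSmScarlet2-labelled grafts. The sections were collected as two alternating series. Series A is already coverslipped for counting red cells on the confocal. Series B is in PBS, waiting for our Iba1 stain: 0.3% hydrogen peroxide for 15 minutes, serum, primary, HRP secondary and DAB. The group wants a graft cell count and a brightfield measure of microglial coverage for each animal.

Does any section have to fluoresce after meeting peroxide? That would worry me, because even 0.3% for 15 minutes can wipe out LSSmScarlet2 fluorescence, and I would have to design the stain without that block.

Here, though, the red cells are counted in series A, which never enters the staining dishes. Series B only has to show DAB in brightfield, so losing its fluorescence costs me nothing. I'll stain B as written, block included, count A on the confocal, and pair the two measurements by animal.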